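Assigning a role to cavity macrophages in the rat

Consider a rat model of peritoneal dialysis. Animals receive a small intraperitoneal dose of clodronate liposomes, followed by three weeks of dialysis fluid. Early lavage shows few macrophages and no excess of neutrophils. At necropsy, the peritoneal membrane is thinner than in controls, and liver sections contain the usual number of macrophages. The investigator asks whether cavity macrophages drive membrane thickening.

First establish which tissues lost cells, because liposomes travel through lymph into blood. In mice, even 0.0625 mg, which clears resident cavity macrophages without overt neutrophilia, destroys most Kupffer cells within a day and appears to deplete some omental macrophages. TIM4-negative newcomers then restore liver counts, concealing the loss.

The extent in rats needs measuring directly. Compare lavage, liver and omentum with controls at 24 hours, when dialysis begins and at necropsy. Record macrophage totals and, with validated staining, TIM4-positive fractions. Credit cavity macrophages specifically only after an independent test, such as restoring thickening by returning purified cells.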